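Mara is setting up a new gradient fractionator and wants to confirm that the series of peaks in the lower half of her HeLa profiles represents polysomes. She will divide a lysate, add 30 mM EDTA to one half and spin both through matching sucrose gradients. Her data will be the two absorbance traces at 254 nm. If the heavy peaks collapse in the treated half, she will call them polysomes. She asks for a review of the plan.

The plan is sound. EDTA causes trouble when a blotted protein is used to locate a dissociated subunit, because RPS10, for example, leaves the 40S peak in treated HeLa lysate. Mara, however, is reading absorbance, which here comes mainly from RNA, and asking only whether the heavy peaks disappear. No protein marker enters that judgement. She should expect the polysome and 80S peaks to collapse and the signal to build up in slower subunit peaks. She can run the two gradients as proposed and interpret the collapse in the usual way.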